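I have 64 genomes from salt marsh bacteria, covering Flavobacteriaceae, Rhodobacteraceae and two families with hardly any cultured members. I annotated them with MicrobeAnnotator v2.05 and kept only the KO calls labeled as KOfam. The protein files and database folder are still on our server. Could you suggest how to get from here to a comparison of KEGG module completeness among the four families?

Clean the lists first, because the KOfam label does not guarantee a good match. For profiles with no bit score threshold, your version accepts every hit, even at e-values above 1. One such call can complete a short module.

1. Open ko_list in the KOfam release you used, find every KO without a numeric threshold, and remove it from all 64 lists. This matters most.

2. If you need any of these KOs, score each profile against the sequences that built it and restore only hits reaching the lowest score. Otherwise, label dependent modules unassessed.

3. Keep the other calls that meet their thresholds.

4. Recover divergent homologs, or your two obscure families may look artificially deficient. From unfiltered search output, take each unannotated protein's hits with an e-value of at most 1e-5 and a bit score of at least half the threshold. Assign a KO only if they are unanimous.

5. Recompute completeness using each protein's accepted hit with the lowest e-value.

Compare the tables before and after these changes. The rescue rule has only computational support, so inspect alignments, domains and neighboring genes for calls that separate your families.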